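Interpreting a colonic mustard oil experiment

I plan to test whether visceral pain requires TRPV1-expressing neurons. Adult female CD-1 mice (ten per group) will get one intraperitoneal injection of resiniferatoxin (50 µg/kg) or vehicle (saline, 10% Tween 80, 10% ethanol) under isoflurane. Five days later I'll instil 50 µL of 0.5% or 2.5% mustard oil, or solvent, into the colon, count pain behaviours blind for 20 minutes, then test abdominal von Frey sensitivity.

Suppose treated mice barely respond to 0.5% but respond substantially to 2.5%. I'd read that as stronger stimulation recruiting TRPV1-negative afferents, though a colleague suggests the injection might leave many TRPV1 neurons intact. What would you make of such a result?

I'll start with the amounts. Each mouse gets roughly 1.5 µg of resiniferatoxin, or about 80 nmol/kg, a substantial systemic dose for an agonist active at nanomolar levels or below. Its effects generally last weeks, so recovery by day five is unlikely. Some neurons may survive, but could many still be working?

Mustard oil at 0.5% is roughly 50 mM, against micromolar activation of TRPA1, which lies largely on TRPV1 neurons. Even with heavy dilution in tissue, I would expect a large surviving population to respond. Near silence at that dose argues against it, although a small remnant could contribute under stronger stimulation.

I also wonder what stronger means here. At roughly 250 mM, this electrophile probably injures the epithelium, releasing ATP and other mediators that can excite afferents lacking either channel.

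I would therefore favour your reading: the low-dose response needs TRPV1-expressing neurons, while the high dose recruits resiniferatoxin-resistant, probably TRPV1-negative afferents, most likely through tissue injury. To firm up that identity, I would confirm loss of the intracolonic capsaicin response and of TRPV1 staining in thoracolumbar and lumbosacral ganglia, and compare colon histology at the two doses.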